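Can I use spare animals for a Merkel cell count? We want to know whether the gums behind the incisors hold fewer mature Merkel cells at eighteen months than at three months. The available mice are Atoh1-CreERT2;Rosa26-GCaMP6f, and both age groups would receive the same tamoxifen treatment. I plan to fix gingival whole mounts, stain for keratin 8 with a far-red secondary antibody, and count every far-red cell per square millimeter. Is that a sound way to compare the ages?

Yes, that count will answer your question.

This cross causes trouble when its green label is used to decide which cells are Merkel cells. In adult gingiva and hard palate, most of the labeled area lacks keratin 8, and only about a third of Merkel cells carry the reporter. A count of green cells would therefore include many wrong cells and miss many right ones. Calcium recordings from green regions are ambiguous too, because the other cells can respond to compression.

Your cells are identified by the keratin 8 antibody, read in a separate channel. Keratin 8 marks mature Merkel cells whether or not they have switched on GCaMP6f, so the reporter never enters your measurement. Whatever produces the extra green label has no bearing on the count, and changing to VGLUT3-Cre would gain you nothing.

Sample the same stretch of gum in each animal, count all keratin 8-positive cells regardless of green fluorescence, and divide by the area examined. Use the spare mice and compare the ages with one density value per animal.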